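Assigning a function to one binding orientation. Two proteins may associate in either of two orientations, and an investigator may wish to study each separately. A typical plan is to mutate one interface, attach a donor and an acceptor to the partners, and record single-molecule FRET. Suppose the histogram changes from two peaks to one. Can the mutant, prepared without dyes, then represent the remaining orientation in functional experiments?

The histogram alone cannot justify that use, because it describes a protein changed by both mutation and labeling. In the Ruminococcus champanellensis dockerin–cohesin complex, a terminal acceptor label selectively disfavors the orientation targeted in one mutant. That orientation disappears from FRET while remaining predominant in dye-free pulling, although labeled wild type displays both peaks. How often other dyes, sites and complexes do this is not established, and they should not be presumed safe.

The informative comparison is between labeled and unlabeled forms of the mutant itself. First, select a readout that works without dye, and confirm that it detects the targeted orientation in wild type. For dockerin-like complexes, single-molecule pulling with site-specific tethers is a starting point. Next, measure both forms of the mutant with that readout, reproducing the intended buffer and binding time as nearly as possible. Finally, compare their orientation fractions. The unlabeled form reveals what survives the mutation, and the difference reveals the label's contribution. Comparing labeled FRET with unlabeled pulling would mix that contribution with differences between techniques.

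Use the mutant as a knockout only if its unlabeled form lacks the targeted orientation.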